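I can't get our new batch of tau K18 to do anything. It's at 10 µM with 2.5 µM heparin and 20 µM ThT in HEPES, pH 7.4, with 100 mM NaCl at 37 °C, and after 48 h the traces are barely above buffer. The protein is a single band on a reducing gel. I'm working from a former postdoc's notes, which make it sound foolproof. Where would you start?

I'd start with cysteine oxidation, since you don't list a reducing agent. Wild type K18 has two cysteines that can form an internal disulfide, giving a compact monomer that aggregates poorly, and a reducing gel hides this. Treat the stock with 5 mM neutralised TCEP for an hour at room temperature, desalt, and run with 1 mM TCEP or fresh DTT. Check whether the postdoc used a cysteine-free mutant, which would explain the omission.

Next come salt and heparin. Their effects are linked because binding is electrostatic, so extra salt carried over from purification can stall the reaction. Try 25 to 50 mM NaCl and fresh heparin at half, one and two times your concentration, since lots vary and excess inhibits.

The conditions may also just be too gentle. Try 25 µM protein at the same heparin ratio, with shaking and a glass bead. Confirm the concentration by BCA, because K18 has no tryptophan and a little nucleic acid greatly inflates its A280.

One plate will separate these: run untreated and reduced protein at both high and low salt, in triplicate. Add old fibrils to a spare ThT well, if you have any, to check the dye and reader. If everything stays flat, ultracentrifuge the reactions and run a gel. Pelleted tau points to a detection problem, while soluble tau would send me to intact mass and repurification.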